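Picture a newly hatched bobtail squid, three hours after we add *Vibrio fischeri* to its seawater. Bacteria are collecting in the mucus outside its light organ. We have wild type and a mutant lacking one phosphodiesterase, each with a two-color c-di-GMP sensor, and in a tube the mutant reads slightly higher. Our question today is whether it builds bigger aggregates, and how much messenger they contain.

A sensor like this reports by making protein, so the more messenger a cell has, the more reporter it produces. Any side effect can therefore land hardest on our mutant. In the animal, it may form little, diffuse groups where it would otherwise build big ones. You would get the size wrong, and you could not trust the colors either. The tube need not warn you.

What do we do? We give other squid the same strains with nothing but constitutive GFP, at the same dose, for the same three hours. Those are our biggest groups, and every area and count comes from them, even the zeros.

Next we put the mutant's two versions side by side. Are the aggregates equally large, numerous and compact? We repeat that for wild type. Only a yes lets us divide responsive by constitutive signal, after subtracting background from each. A no means we report no reliable host level for that strain, and bring in a third label to find the odd construct out.

I should say that the evidence here is narrow, and expression burden is only a suspected cause. That is why you check your own sensor.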